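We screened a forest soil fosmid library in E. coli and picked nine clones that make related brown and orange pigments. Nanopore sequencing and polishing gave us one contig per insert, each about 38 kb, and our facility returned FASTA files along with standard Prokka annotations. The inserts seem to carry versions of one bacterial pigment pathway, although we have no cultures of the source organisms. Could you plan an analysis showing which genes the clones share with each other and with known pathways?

The usual approach would be to load the facility's annotated files into antiSMASH, but that can make a shared gene look missing. Prokka predicts RNAs first and by default rejects coding sequences that overlap them, even where the RNA is a weak tRNA prediction on the other strand. This applies to a fosmid insert just as it does to a chromosome. Switching on gene finding in antiSMASH will not help, since it skips records that already have genes.

1. Start from each insert's bare sequence. This is the choice that matters most:

   `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir clone1_out clone1.fasta`

2. Download the DNA of the relatives that KnownClusterBlast identifies and run it identically, since deposited annotations may have the same holes. Retain their curated names and functions.

3. Line up the genes by protein similarity and order. Only then add the facility's locus tags by coordinates and strand, marking any gene called by just one route.

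4. Follow up each empty cell with tblastn, and look between the expected neighbours. If a gene-sized space holds only a tRNA, search the Prokka log for an excluded coding sequence, or rerun Prokka with `--cdsrnaolap` and see whether one appears.

5. Where the predictions collide, favour the gene if its frame is full length and close homologues occupy the same position. Distrust a tRNA that lies antisense inside it and has mismatched stems. Better copies of that tRNA elsewhere in the source genome would add to the doubt, but your inserts probably cannot show this.

6. Record each gene as present, present with an annotation conflict, disrupted, absent, or unresolved. A position beyond the end of an insert is unresolved.

How often genes are lost this way is not known, and step 3 will show whether your clones are affected. A recovered frame still needs an experiment to show that it makes an active enzyme.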